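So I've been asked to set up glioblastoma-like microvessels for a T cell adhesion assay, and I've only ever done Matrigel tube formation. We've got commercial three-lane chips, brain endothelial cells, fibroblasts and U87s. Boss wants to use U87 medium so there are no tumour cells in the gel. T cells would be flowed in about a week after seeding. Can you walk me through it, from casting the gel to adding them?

Load the middle lane with final concentrations of 3 mg/mL fibrinogen, 6 million endothelial cells/mL, 1 to 2 million fibroblasts/mL and 2 U/mL thrombin. Mix cold, one chip at a time. Set for 15 minutes at 37°C, humidified, then feed EGM-2MV daily with unequal reservoir heights. Omit VEGF and FGF after 24 hours, but pilot keeping them too, since either can work. On day 2, line both side channels with endothelial cells to help vessels open.

From day 2, give one third filtered U87 medium, keeping remaining supplements at normal strength. Half or more can leave vessels ballooned and unperfusable. Your cells' limit may differ, so also try 25% and choose by fluorescent dextran perfusion. If neither works, grow vessels until they perfuse, around day 5 or 6, then treat for 24 to 48 hours. Include untreated, matched unconditioned medium and overnight TNF (10 ng/mL) controls.

On day 7, check perfusion, flow labelled, activated T cells at 1 million/mL for 30 minutes, wash, and count adherent cells per vessel area.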